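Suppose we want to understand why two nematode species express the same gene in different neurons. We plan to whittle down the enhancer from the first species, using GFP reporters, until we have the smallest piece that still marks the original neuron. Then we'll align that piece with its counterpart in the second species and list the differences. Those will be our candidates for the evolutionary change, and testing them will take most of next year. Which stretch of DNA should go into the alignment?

Notice that every base we trim away disappears from the candidate list. We had better be right that those bases don't matter, and a glowing neuron is too little evidence.

Consider twk-16 in C. elegans. Take away both enhancer flanks and the target still glows, weakly, in the company of many other neurons. Keep the length but change the sequence of either flank, and expression vanishes. Perhaps the naked core is controlled differently. Perhaps it works only through being nearer the promoter or beside a new vector junction. That remains open, as does how many enhancers behave this way.

So before aligning, we check ours. Start from the shortest fragment that is still specific. Make the core, then three constructs of the starting length, with one flank, the other or both exchanged for unrelated DNA. Compare each with the starting fragment, scoring our neuron apart from all the others.

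If an exchange damages expression, then however encouraging the core looks, we align the whole fragment and keep the flank differences among our candidates.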